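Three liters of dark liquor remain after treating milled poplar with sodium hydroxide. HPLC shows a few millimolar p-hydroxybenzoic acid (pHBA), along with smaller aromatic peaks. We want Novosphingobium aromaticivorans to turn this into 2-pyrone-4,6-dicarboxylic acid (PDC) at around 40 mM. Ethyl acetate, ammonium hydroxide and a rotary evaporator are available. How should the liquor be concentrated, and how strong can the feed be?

Begin with charge balance. Alkali releases several acids from wood, and every acid group reaching the neutralized feed needs a cation. If C is the pHBA concentration and X is the concentration of other acid equivalents, neutralization adds C + X ammonium. The ammonium per pHBA is therefore:

R = 1 + X/C

Making PDC requires further base for pH control. Calling that net addition a per pHBA gives:

Final ammonium ≈ C × (R + a)

Conversion begins to suffer above roughly 100 mM ammonium, so C should stay below 100/(R + a) mM. Start with a = 0.6, a thinly supported value that you should replace with your own measurement.

Extracting at pH 2 and evaporating to an oil collects acids indiscriminately and can make R about 4, limiting C to around 20 mM. Extra aromatics do not repay that cost. With R near 1, the limit is around 60 mM. Reaching your target therefore depends on reducing X, which leads to this procedure.

1. Set the liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate. Stronger acids presumably stay behind as ions. Verify pHBA recovery, particularly if the material was not first heated at pH 2 and 121 °C for an hour.
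2. Back-extract each 1.6 L of solvent with about twenty 200 mL portions of plain water, keeping the solvent topped up to at least 500 mL. Stop when assays show little more pHBA emerging.
3. Evaporate the pooled water to about 75 mM pHBA.
4. Neutralize with ammonium hydroxide, which inhibits less than sodium hydroxide, and measure R. Repurify or dilute if it is well above 1.
5. Dilute into medium to 45 mM pHBA and 50 mM glucose, and feed stepwise, keeping reactor pHBA below 20 mM.
6. Look for nearly one PDC per pHBA. Accumulating pHBA or protocatechuate indicates stress.

This derivation counts only ammonium, although the unidentified acids may also inhibit directly. Biomass feeds above about 50 mM remain unproven.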